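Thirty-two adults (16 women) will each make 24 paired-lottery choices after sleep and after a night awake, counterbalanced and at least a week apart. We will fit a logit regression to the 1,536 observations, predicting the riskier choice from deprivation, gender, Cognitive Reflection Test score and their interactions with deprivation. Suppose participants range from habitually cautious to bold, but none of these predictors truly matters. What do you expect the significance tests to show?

If I imagine this study reporting a false effect despite perfect counterbalancing, I trace it to the regression treating 1,536 choices as independent. Each person contributes 48 choices that share a habitual level of caution, so gender and Cognitive Reflection Test score are really being compared across only 32 people. A few bold people falling in one group would look like hundreds of confirming observations.

How large is the distortion? With a within-person correlation of roughly 0.1 to 0.2, plausible for this range of temperaments, the variance of a between-person comparison is understated by 1 + 47 times that correlation, or about six to ten times. Standard errors would be roughly 2.4 to 3.2 times too small. If the coefficients refer only to the rested session, the relevant count is 24 choices and the factor is about 1.8 to 2.4.

I wouldn't extend that to deprivation or its interactions. Those compare people with themselves, so stable differences largely cancel. Their tests should be near nominal or somewhat conservative, unless individuals also fluctuate between sessions or respond differently to sleep loss.

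I therefore expect spurious significance for gender and for test score far more often than 5%, roughly 30 to 55% of the time for each, in either direction, while the deprivation terms mostly remain nonsignificant. I would fit a mixed logit with participant intercepts and deprivation slopes, or use participant-clustered standard errors with a small-sample correction.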